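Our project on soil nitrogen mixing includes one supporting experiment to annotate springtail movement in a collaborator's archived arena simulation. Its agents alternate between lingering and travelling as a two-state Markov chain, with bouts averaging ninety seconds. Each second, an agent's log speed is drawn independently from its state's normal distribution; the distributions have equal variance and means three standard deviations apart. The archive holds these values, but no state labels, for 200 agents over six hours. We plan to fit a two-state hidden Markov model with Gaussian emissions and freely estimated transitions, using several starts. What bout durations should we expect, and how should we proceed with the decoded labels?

I have 21,600 observations per agent, or about 4.3 million altogether. At ninety seconds per bout, that is roughly 240 bouts each and 48,000 in total, so sampling error on each state's mean duration will be under one percent. Taking ninety seconds for both states, the switching probability is about 0.011 per second and durations are geometric, with a median near 62 seconds and a standard deviation near ninety.

My first concern is overlap between the speed distributions. A midpoint threshold lies 1.5 standard deviations from each mean and would mislabel about 7% of seconds, shredding the bouts. The hidden Markov model uses persistence, though. A false excursion needs two switches, costing about nine log-likelihood units, while a typical observation favours its true state by 4.5. Spurious bouts will therefore be rare.

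The same penalty will hide some real bouts, mainly those lasting one or two seconds, which make up about 2% of the total. Each miss joins the two neighbouring bouts, so I expect the decoded mean to run about 4% long. Boundaries will occasionally slip by a second or so, leaving well under 1% of seconds mislabelled. Neither matters for a supporting annotation, and the fitted transition probabilities already account for the possibility of brief bouts. Truncation at the ends of the recordings affects only two bouts in 240.

With real springtails I would worry about autocorrelated speeds or non-geometric durations, but the simulation excludes both: the fitted model is the generating model. Several starts should deal with local optima at this separation, and the state with the lower mean is lingering.

I expect fitted mean bouts very close to ninety seconds and decoded means around 93 to 95. I see no material risk in fitting as planned, decoding each agent by Viterbi, and using the labels as they come.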